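A genomicist naturally assumes that more reads mean more chromosome copies. Yet Hi-C, which sequences contacts between stretches of DNA, overcounts the inactive X, possibly because its folding changes how many contacts are recovered. A normal chromosome complement can resemble a gain.

Similarly, calcium-imaging estimates of how strongly neural activity spreads depend on how many neurons are followed. Small samples pull the estimate down, so two animals with identical dynamics can seem different. Both measures respond to something besides their advertised subject.

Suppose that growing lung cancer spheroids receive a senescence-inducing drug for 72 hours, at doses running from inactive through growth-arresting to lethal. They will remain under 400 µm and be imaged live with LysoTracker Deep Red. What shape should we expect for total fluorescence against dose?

Total fluorescence also has an unadvertised input, living mass, which enters as neuron count does above. Controls will have the most, so they could appear the most senescent, and an effective drug could seem to relieve stress.

The balance is known for prostate cancer spheroids. There, Deep Red labels the viable outer layers, arrest barely brightens them, and the total declines with ATP, without a senescence peak. For lung spheroids, provisionally predict a falling sigmoid, or two downward steps if arrest and killing are well separated. To test this, stain at 20 nM, read at a fixed time near the uptake plateau, and assay ATP in the same wells. Normalize both to vehicle. EC50s agreeing within about twofold would support reading the total as viability.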